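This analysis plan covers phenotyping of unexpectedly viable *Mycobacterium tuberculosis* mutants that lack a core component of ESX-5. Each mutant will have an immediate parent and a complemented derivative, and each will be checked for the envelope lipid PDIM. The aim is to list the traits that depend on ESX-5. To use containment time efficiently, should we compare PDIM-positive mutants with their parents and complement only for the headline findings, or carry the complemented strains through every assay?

We will carry the complemented strains through every assay and first test each set on ampicillin plus clavulanic acid. Viable ESX-5 core mutants can remain hypersensitive to this combination after complementation while still making PDIM. A two-strain comparison backed by a lipid check could therefore assign a background defect to ESX-5. The evidence is limited to CDC1551 transposon mutants, and the frequency in other lineages or targeted deletions is unknown, so we will check each set directly.

**Preparation.** We will verify that complementation restores PE_PGRS secretion, because an ineffective construct would make persistent hypersensitivity uninterpretable. Parent, mutant and complemented strain will be grown to an OD600 of 1.0.

**Plating.** We will spot 5 µl of undiluted, 10-fold diluted and 100-fold diluted culture on 7H10 with and without 30 µg/ml each of the two drugs, and incubate triplicate plates. Clavulanic acid is included because the native beta-lactamase could otherwise mask a leak.

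**Validity.** A run will count only if the parent tolerates the drugs and a known leaky control does not. Each strain will be scored against its own drug-free growth.

**Interpretation.** Tolerance in all three strains will prompt confirmation that the gene is inactive. Hypersensitivity in the mutant alone will be attributed to the mutation. Hypersensitivity in both mutant and complemented strain will be recorded as a background defect.

**Mechanism.** The plates cannot distinguish an outer membrane leak from altered beta-lactamase activity or peptidoglycan. Any claim that depends on a leak will require ethidium bromide uptake, starting from the *M. marinum* recipe of 20 µM for 60 minutes at room temperature followed by flow cytometry. Uptake above the parent's will support a leak, and normal uptake will leave the cause unresolved.

**Decision.** Sets whose complemented strain tolerates the drugs will proceed with the usual controls. Mutants with defective backgrounds will be sequenced or rebuilt, and meanwhile only traits reversed by complementation will be listed as ESX-5 dependent.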